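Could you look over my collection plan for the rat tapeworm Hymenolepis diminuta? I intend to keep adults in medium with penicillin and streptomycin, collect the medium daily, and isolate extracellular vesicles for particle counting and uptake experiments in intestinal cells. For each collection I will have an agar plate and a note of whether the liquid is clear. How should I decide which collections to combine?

Add a mycoplasma result to your acceptance criteria. These bacteria seldom turn medium cloudy or form colonies on ordinary plates, so your two checks would leave their presence an open question. Any that are there will accompany the vesicles through isolation.

Keep the days separate and test each with a dedicated assay, such as an enzymatic luminescence kit, including its controls. Combine only collections that pass both this and plating. Set aside any positive collection and confirm it by PCR.

After a positive, it is worth trying the Ascaris suum regimen on fresh tapeworms. Wash at 37 °C in 0.9% saline containing ciprofloxacin (10 µg/mL), penicillin (200 U/mL), streptomycin (200 µg/mL) and amphotericin B (1.25 µg/mL). Give four 15-minute washes and three one-hour washes, renewing the solution each time. Culture with all four drugs at half strength and retest. Ascaris cultures need the ciprofloxacin, although this is reported only in passing, and nobody has established that the regimen suits tapeworms.

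As long as your tests are negative and the controls work, stay with your present medium and keep testing daily.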